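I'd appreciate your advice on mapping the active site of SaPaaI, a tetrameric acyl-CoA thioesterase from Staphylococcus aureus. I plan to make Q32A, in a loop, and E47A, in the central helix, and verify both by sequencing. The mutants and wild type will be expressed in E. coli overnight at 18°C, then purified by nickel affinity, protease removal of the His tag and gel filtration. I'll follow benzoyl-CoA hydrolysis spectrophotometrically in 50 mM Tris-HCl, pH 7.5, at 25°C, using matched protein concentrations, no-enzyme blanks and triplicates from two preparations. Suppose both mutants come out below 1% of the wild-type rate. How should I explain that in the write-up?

A loss of more than 99% of activity could reflect removal of catalytic groups, but it could also follow from misfolding or failed assembly. That deserves consideration because PaaI enzymes have a hotdog fold, with active sites built between subunits.

To explain the result, however, structural damage would have to disable nearly every molecule in both preparations of each mutant. Alanine is well tolerated in helices, and replacing a loop glutamine rarely unfolds a protein. The purification also tests this directly, since gross misfolding or dissociation would show as insolubility, aggregation or shifted gel filtration peaks. Soluble mutants eluting like the wild-type tetramer would make this explanation unlikely. Small local rearrangements would remain possible, but there is a much more direct explanation in the family's chemistry, which uses a carboxylate on the central helix and a side-chain amide on a nearby loop.

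Weaker substrate binding could contribute at a single benzoyl-CoA concentration. It would need to raise Km at least roughly a hundredfold to account for the whole loss, which is less plausible given the extensive contacts that CoA makes elsewhere.

The write-up should therefore state that Gln32 and Glu47 are each required for efficient benzoyl-CoA hydrolysis, supporting their assignment as catalytic residues. It should show the gel filtration traces and report activity as below 1% of wild type under these conditions. By homology, Gln32 probably positions and polarises the thioester carbonyl, while Glu47 acts as a general base or nucleophile, alternatives that these mutants do not distinguish.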